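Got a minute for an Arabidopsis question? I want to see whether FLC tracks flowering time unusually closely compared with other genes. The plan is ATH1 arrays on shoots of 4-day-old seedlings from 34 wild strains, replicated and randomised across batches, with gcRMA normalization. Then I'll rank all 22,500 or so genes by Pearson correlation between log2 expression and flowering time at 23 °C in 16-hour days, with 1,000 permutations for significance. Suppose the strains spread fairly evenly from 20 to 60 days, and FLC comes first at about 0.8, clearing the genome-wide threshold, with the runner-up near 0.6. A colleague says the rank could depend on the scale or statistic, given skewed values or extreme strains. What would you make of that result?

I'd take it at face value: among the genes measured in these seedlings, FLC tracks flowering time unusually closely.

Your colleague's concern would matter if a few very late strains dominated the correlation, or if FLC led by a hair. Here the flowering times spread evenly from 20 to 60 days, so there are no isolated late strains to pull the line. Taking log2 already compresses the long upper tail of expression. One or two extreme expression values couldn't create a correlation of 0.8 against 34 evenly spread flowering times either, because that requires a trend across much of the panel. The permutations also retain each gene's actual distribution, so skew is built into your significance threshold.

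The lead is substantial, too. FLC accounts for about 64% of the variance in flowering time, against 36% for the runner-up. With 34 strains and 22,500 genes, a correlation near 0.6 is roughly what the best chance hits would reach, whereas 0.8 is well beyond them. Using Spearman would shift the values somewhat and reshuffle the closely packed genes below, but is unlikely to displace FLC.

It also makes biological sense, since FLC represses flowering, and sampling at four days measures it well before the plants flower. I'd report that early FLC expression is the strongest transcript correlate of flowering time in this panel at 23 °C in long days, with higher expression marking later strains.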